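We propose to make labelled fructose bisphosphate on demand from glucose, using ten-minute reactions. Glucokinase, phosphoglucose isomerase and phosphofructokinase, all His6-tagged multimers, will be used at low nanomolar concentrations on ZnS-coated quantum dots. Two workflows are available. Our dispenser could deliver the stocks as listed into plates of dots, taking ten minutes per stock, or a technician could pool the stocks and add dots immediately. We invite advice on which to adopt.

Review. These workflows differ in whether the components reach their support successively or together. When attachment is swift and hard to undo, that difference probably survives in the finished structure. Here the enzymes link dots into clusters, and their placement could affect how much hexose phosphate escapes between steps. Pooling would save preparation time but might reduce the yield from costly labelled glucose.

I favour the dispenser, because your list happens to follow the pathway. Addition in that order, about 10 minutes apart, can give greater flux than premixing, while the reverse can give the least. Specify the order, interval and gentle mixing so that nobody alters them for convenience.

The evidence across laboratories is inconsistent, so include a pilot. Compare both workflows, free enzymes, and a version dispensing a third of the dots before each enzyme, which can improve flux further. Match enzyme concentrations and final incubation, run triplicates without shaking, and choose by product formed at ten minutes.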